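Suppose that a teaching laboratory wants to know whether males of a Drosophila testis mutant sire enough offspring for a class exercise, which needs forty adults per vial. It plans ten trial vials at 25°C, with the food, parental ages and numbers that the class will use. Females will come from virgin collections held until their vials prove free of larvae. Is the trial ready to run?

Earlier matings are the usual worry, but the larva-free holding vials dispose of that.

A subtler concern is that fertility can make a damaged process look healthy. A male can breed, and even show coordinated actin cones and large cystic bulges, while about half his cysts fail to separate into individual sperm. Calling him normal would require electron microscopy of mature cysts, with membrane enclosure and cytoplasm removal scored separately.

That error arises only when offspring are taken as evidence for something else. Here they are the product wanted. Some cysts may well fail, but any resulting shortage is already included in the count, and forty flies serve the class however many cysts supplied the sperm.

Run the ten vials as planned, count the emerging adults, and adopt the line if it reliably reaches forty.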